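A response keeps developing while the experimenter waits, so an early difference may be gone by the time it is measured. T cell receptors illustrate this. After four hours of stimulation, a sensitive receptor has induced more of the activation marker CD69 than a weak one. Overnight, the marker approaches a plateau, the weak receptor catches up, and the two can look identical.

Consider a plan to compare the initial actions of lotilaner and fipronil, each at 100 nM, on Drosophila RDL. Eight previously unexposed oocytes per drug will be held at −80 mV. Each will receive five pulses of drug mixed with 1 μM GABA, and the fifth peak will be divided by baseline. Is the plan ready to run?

The question concerns a beginning, but the measurement comes at the end. The two drugs correspond to the two receptors, and the fifth pulse to the overnight reading. Both drugs will inhibit by then, inviting the conclusion that they differ only in strength.

The T cells warn that something may be hidden, but cannot say what. In this case it is a difference of sign. Fipronil inhibits from the first pulse, whereas lotilaner enlarges the first peak to about 130% of control and only afterwards holds peaks near 70%. Movement of the drug between two binding positions is one untested explanation.

The plan therefore needs a different analysis. Establish a stable baseline with five 30-second pulses at one-minute intervals, and keep that rhythm during co-application. Measure peak and end-of-pulse current every time, relative to the corresponding values in the last control pulse. Compare the drugs' initial actions on pulse one, and report the others individually.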